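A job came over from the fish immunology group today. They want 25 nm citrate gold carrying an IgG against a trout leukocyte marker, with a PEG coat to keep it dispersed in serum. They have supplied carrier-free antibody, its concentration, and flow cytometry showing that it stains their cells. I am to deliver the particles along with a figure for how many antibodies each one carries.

Ordinarily I would adsorb the IgG, cover the remaining gold with PEG-thiol, and count whatever had left solution as bound. The flaw is that a night in excess thiol, followed by washes, can take adsorbed antibody below detection, probably by displacement. Going first onto an unsaturated surface does not protect it. What matters most is giving it a sulfur anchor, which should save about half.

First, I will react 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate with the IgG at 2.5:1 in HEPES-buffered saline, pH 8.6, overnight at 4 °C. The product goes onto bare gold for two hours at 4 °C, starting near 10 IgGs per particle and staying below any input that aggregates it. Then I will add excess 5 kDa methoxy-PEG-thiol, leave it overnight at 4 °C, and wash by centrifugation.

Experience differs between labs, so unmodified IgG gets identical treatment to show whether the loss happens here. Supernatants saved before and after backfilling will tell me when protein leaves.

For the count, I get particle molarity by dividing the washed sample's absorbance at 450 nm, in a 1 cm cell, by 1.1 × 10⁹. I will strip with DTT, heat with SDS at 95 °C for 15 minutes, pellet the gold, and run the supernatant on SDS-PAGE with a fluorescent stain. PEG shifts bands, so I need both PEGylated and unmodified standards. I will load assuming five IgGs per particle, or about 1.2 µg per 10¹² particles.

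Antibodies per particle equals (protein mass / protein molar mass) / moles of particles. An empty lane gets reported as an upper bound set by my faintest visible standard.

Finally, I will compare binding to trout cells against PEG-only gold, since capturing soluble receptor can make a weak binder look good.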